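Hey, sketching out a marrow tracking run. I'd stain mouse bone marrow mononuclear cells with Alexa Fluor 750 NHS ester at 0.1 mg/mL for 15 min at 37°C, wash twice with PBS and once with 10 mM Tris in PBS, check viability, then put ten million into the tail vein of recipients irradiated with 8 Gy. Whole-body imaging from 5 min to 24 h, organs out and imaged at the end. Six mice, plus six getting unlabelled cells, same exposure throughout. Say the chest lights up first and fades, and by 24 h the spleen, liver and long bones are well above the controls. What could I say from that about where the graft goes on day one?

You could say that the graft passes first through the lungs, then redistributes to spleen, liver and bone marrow within a day. Early chest signal fits cells lodging briefly in the first capillary bed they meet, and the excised organs confirm the later locations. The unlabelled group accounts for autofluorescence at the same exposure.

I did consider whether dye could pass to recipient cells and paint a misleading picture, but the chemistry makes that a small concern. The NHS ester bonds covalently to proteins, so it doesn't exchange between membranes as lipophilic dyes can. Washing removes free dye, and Tris quenches leftover reactive ester. Some labelled protein or dead cells will be taken up by macrophages, particularly in liver and spleen, but largely where the donor cells have already arrived. Transfer between neighbours wouldn't move signal to a different organ, which is the scale you're measuring.

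I'd report each organ's background-subtracted signal and describe it as the day-one distribution of the graft, with early lung trapping followed by accumulation in spleen, liver and long bones.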